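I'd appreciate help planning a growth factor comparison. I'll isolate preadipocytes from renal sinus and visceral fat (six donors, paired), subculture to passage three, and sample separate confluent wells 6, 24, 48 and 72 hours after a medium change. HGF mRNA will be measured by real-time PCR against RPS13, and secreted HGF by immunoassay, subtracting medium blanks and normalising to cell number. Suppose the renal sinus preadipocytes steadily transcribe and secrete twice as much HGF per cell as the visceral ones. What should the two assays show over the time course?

Both assays should show about twice as much HGF in the renal sinus cultures at each time point. The mRNA difference will be roughly constant, while secreted HGF will accumulate in both groups, with a widening absolute gap but a steady ratio.

PCR measures the standing pool of transcript. With similar transcript stability and RPS13 expression, twice the transcription gives a normalised Ct about one cycle lower. Fresh medium may briefly shift expression, but both depots receive the same change and are compared at matched times.

The immunoassay measures what has collected since that change. Because you sample separate wells, earlier collections remove nothing from later ones, and confluence keeps cell numbers fairly stable. Blank-subtracted HGF per cell should therefore climb roughly linearly, with twice the slope for renal sinus cells. The 6-hour ratio will be the noisiest because concentrations are lowest then.

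Analyse ΔCt and log-transformed HGF paired by donor, with six as your sample size, and expect individual ratios to scatter around two.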